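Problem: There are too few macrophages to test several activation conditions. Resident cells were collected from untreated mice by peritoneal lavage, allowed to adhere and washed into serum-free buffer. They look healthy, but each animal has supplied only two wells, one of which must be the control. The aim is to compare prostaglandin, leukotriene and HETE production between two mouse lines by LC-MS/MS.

Use the standard calcium ionophore treatment, 2.5 µM A23187 for 15 minutes in calcium-containing buffer, with solvent alone in the second well. Poor ionophore responses are a concern in polarised macrophages grown from mouse bone marrow. For those, 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours usually gives more COX and LOX products. Your cells came from the peritoneum, and such macrophages ordinarily respond well to ionophore, so no substitution is needed. Findings vary between labs, so check that each product class exceeds vehicle in your first pair of wells.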